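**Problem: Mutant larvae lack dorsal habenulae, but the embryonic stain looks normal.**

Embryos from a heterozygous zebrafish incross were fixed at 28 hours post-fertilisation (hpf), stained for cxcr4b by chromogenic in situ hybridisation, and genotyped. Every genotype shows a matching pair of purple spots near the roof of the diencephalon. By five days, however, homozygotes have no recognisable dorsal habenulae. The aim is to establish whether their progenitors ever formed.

**Likely cause:** The spots are predominantly pineal projection neurons. These sit on both sides of the midline and may stain normally despite total loss of habenular progenitors. Habenular cxcr4b has barely started at 28 hpf, appearing in a handful of left-sided cells if at all.

**Main remedy:** Collect a new clutch at about 36 hpf, when wild-type habenulae stain reliably. Developing the original samples for longer will not resolve the question.

**Procedure:**

1. Detect cxcr4b fluorescently, adding HuC/D immunostaining and a nuclear dye.
2. Acquire dorsal confocal sections and mark the edge of the pineal by its anatomy. HuC/D alone cannot distinguish it from the habenulae.
3. Make sure that virtually all siblings of the same stage have habenular signal. Then grade each side of each mutant.
4. Probe for brn3a at 48 hpf as confirmation, disregarding the nearby tectum.
5. Where staining is diminished, compare it with the nuclei to separate loss of territory from lower expression. Assess pax6a, neurog1 and neurod4 in that same area, since a whole-head view can conceal their local absence.

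**Controls:** Look for retinal cxcr4b, tectal brn3a and pineal HuC/D. When these remain, neither a failed stain nor generally failed neurogenesis is a likely explanation. Some mutations do also damage the pineal.

**Interpretation:** Absence of both habenular markers points to an early progenitor defect. Intact cxcr4b at 36 hpf with little brn3a points to a later problem. Further time points and assays must decide among failed specification, delay and cell death. If no new embryos are available, report that epithalamic expression is preserved and probably pineal, and that progenitor formation is unresolved.

**Cautions:** The ages are based on small samples reared near 28.5°C. Check them against siblings and sample slow mutants later. The ventral habenula has separate progenitors and is not tested here.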